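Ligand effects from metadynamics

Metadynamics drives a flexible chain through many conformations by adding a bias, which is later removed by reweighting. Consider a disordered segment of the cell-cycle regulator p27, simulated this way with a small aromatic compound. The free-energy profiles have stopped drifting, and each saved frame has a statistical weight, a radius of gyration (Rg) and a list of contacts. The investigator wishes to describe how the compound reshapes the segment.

The proper reference is a second simulation containing no compound, with the same force field, box, temperature and biasing protocol, and comparable length. Reweighting removes the applied bias, but it cannot guarantee that unbound frames represent this apo state. In replica exchange, such frames can be roughly 1 Å too expanded despite apparent convergence, enough to mimic compaction entirely. The evidence is narrow, and the offset under metadynamics must be checked by comparing unbound frames with apo directly.

Define bound frames by a protein–ligand heavy-atom distance within about 6 Å. Using weighted averages, calculate ΔRg = Rg(bound) − Rg(apo), and combine the blocking errors in quadrature. If the unbound–apo mismatch rivals the bound–unbound gap, that gap does not demonstrate compaction.

Mean size is only part of the description, since a ligand can enrich compact helical conformations while leaving it unchanged. Construct F = −RT ln P(Rg, Sα) for both ensembles, where Sα is a smooth count of helical six-residue windows. Sum the normalized weights within the compact helical region, compare the two populations, and confirm that the conclusion holds when either boundary moves.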